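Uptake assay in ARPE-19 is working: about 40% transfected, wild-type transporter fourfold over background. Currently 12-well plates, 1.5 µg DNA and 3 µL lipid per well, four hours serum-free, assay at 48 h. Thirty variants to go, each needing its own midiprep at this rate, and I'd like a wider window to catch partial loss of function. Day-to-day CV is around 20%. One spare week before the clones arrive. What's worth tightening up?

Spend the week titrating DNA downwards, since 1.5 µg is generous. Try 0.1, 0.25, 0.5 and 1 µg against your current condition, keeping lipid at 3 µL and adding no carrier DNA. In lines that sense DNA strongly, less plasmid can transfect more cells, probably by provoking less interferon. That may not hold for ARPE-19, so choose by uptake and viability. Test transfection-grade minipreps alongside, because a match would spare you thirty midipreps.

For the window, run an uptake time course and stay in the linear range, with substrate below Km. Use quick, ice-cold washes, and add an inhibitor control if available to see whether background is endogenous transport or sticking.

Put wild type and empty vector in triplicate on every plate, and report background-subtracted uptake per mg protein as a percentage of wild type over three days. At your chosen dose, check that halving wild-type DNA lowers uptake, since saturation hides partial defects, and check surface expression for any hits.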